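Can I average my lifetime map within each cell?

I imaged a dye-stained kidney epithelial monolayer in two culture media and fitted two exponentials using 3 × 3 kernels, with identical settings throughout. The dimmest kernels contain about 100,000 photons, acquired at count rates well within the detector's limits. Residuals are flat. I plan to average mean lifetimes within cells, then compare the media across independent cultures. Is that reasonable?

Yes, go ahead. Kernel fits can underestimate lifetimes when photons are scarce, possibly because the slow tail is barely sampled. In that situation, summing each cell's photons before fitting can give longer values, and mixing the two analyses can mislead you.

Your weakest kernels already hold about 100,000 photons, where the approaches should converge. Keep your maps, average within cells, and use cultures as replicates. Results on pooling vary between labs, and you can check by refitting a few whole-cell decays, but nothing here calls for changing your analysis.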